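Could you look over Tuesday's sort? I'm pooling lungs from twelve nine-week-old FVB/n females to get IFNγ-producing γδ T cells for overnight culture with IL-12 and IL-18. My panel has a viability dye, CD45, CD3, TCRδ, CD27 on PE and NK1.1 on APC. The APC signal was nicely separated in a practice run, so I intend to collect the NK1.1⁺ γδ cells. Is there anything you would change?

Collect the CD27⁺ γδ cells instead, whether or not they stain for NK1.1. Your gate assumes the C57BL/6J pattern, in which NK1.1 accompanies IFNγ bias. FVB/n reverses it, so your bright population is probably dominated by CD27⁻, IL-17-biased Vγ6⁺ cells.

Within live, single CD45⁺ CD3⁺ TCRδ⁺ events, draw the CD27 gate using a tube lacking only that antibody. Adding an NK1.1 requirement would sacrifice cells and might concentrate Vγ6⁺ contaminants. The evidence is modest, so confirm enrichment by staining stimulated samples of kept and rejected cells for IFNγ and IL-17A.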